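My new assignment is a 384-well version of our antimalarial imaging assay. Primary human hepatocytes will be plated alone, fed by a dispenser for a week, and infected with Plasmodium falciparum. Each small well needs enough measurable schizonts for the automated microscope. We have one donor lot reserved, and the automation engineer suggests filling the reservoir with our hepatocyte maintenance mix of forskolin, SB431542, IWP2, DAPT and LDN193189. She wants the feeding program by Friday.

I should choose the feed by what it does to schizonts. That mix keeps hepatocytes differentiated, but I expect it to do no better than B27 medium alone, and probably worse. Three ingredients are useful separately, which tells me little about how they behave together. My pilot will therefore go as follows.

1. I will use serum-free Williams' E plus B27 as the reference. Cells in conventional serum medium lose much of their permissiveness within two to five days, and B27 medium buys roughly another week.

2. Each candidate gets its own reservoir. Counts matter most in small wells, so I favour 10 µM SB431542, which also improves the maturation marker MSP1, and 5 µM DAPT, which also improves size. IWP2 at 0.5 µM helps size, DNA content and MSP1, but does not reliably raise counts. Forskolin and LDN193189 offer no clear benefit.

3. The dispenser will start the day after plating, refresh daily, and resume the same treatments after the three-hour inoculation.

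4. A combination enters the final program only if it beats both the reference and its own best ingredient on the same donor and sporozoite batch. This is the rule I most need to enforce.

5. I will image on days five and seven, because size differences are not apparent on day three. Counts, HSP70 area, DAPI and MSP1 get separate scores, and host nuclei will reveal any cell loss. I want about 100 schizonts per well, so the pilot may need larger wells. I will compare medians across at least three independent runs.

6. To check Wnt dependence, I will include 3 µM CHIR99021, which should shrink day-five schizonts while leaving counts unchanged.

The evidence against the full mix is limited and comes mostly from one strain, so I will give it some pilot wells and measure the penalty here.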